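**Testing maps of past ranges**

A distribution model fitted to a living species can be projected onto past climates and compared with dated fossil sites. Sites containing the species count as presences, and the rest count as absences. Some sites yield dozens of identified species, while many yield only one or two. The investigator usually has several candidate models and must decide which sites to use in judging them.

Discarding species-poor sites seems likely to sharpen the test, but the remaining sites, absences included, can cluster in predicted-suitable areas. Easy true negatives and missed presences then disappear together. Specificity, AUC and the true skill statistic can fall while sensitivity and precision rise.

Use filtering to check that model rankings hold. Fix thresholds on modern data, score all sites, then raise minimum richness stepwise to five or ten, stopping if either class becomes scarce. Compare models within each cutoff. Evidence for these trends is limited, so compare the shares of rich and poor sites predicted suitable, separately for presences and absences.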